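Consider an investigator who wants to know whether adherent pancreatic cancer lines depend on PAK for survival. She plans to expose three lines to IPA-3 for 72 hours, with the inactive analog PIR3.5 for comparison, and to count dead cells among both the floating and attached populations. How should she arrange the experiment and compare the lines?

An inactive analog must be shown to be tolerated in each cell type before it can serve as a control. PIR3.5 illustrates why. Mild in most leukemia lines at 20 μM for 48 hours, it kills about 90% of suspension HL-60 cells for unknown reasons, whereas IPA-3 kills about 30%. Whether adherent pancreatic cells are vulnerable must be checked directly.

The investigator should plate vehicle, PIR3.5 and IPA-3 wells from a single culture of each line, using her intended dose and duration. Density should be fixed, and exposure checked, because equal doses can give unequal cell-associated drug. After one hour, she detaches parallel samples and measures IPA-3's fluorescence by flow cytometry at 405 nm excitation and 450 nm emission:

Relative exposure ≈ (treated mean − untreated mean) / cell volume

An analog that stays near vehicle is usable, though it does not prove PAK dependence. One that kills substantially justifies neither subtraction nor an off-target verdict, since its side effects may be its own. In that case she should check a second lot, then move to an unrelated PAK inhibitor and genetic depletion.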